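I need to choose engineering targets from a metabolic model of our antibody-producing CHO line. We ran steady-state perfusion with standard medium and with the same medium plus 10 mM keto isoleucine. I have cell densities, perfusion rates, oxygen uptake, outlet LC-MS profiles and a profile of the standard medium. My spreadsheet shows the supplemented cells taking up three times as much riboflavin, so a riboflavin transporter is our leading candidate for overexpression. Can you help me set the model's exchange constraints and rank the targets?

Your ranking depends on a number you have not measured, which is riboflavin in the supplemented inlet. Keto isoleucine at your dose can take away something like half to two thirds of this vitamin in fresh medium. Your spreadsheet would assign all of that to the cells.

1. Prepare both media exactly as you did for the runs and quantify intact riboflavin, since its degradation products may be invisible. Use standard addition or an isotope-labeled standard to rule out ion suppression. Confirm pH, osmolality and keto acid content too.
2. Follow cell-free portions through your real storage times, feed line conditions and reactor conditions. This estimates what reached the vessel, what decayed inside it, and how long medium can be held.
3. Recompute q = [D × (Cin − Cout) − r]/Xv. D is perfusion rate, Cin and Cout belong to that reactor, r is chemical loss per volume per time in the vessel, and Xv is viable cell density. For illustration, with an outlet of 0.1 and negligible r, assuming an inlet of 1.0 when it was really 0.4 triples the apparent uptake. An error like that could explain your entire lead.
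4. If loss exceeds assay scatter, try a separate keto acid feed with light protection, or top up riboflavin. Neither fix is validated, so check it by assay.
5. Rerun with riboflavin matched. It supplies respiratory cofactors, so your oxygen data may also reflect unequal supply, which recalculation cannot repair.
6. Set exchange bounds from the corrected rates and their uncertainty, then rank targets. Keep the transporter only if the case for it survives.

Thiamine should need little attention, because its adducts leave the pool essentially intact. Allow wider bounds for cysteine, since some may be present as thiazolidines that are probably still available to cells.

Please don't use my rough range as a correction factor. It rests on thin evidence, and the loss may not harm antibody output at all.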